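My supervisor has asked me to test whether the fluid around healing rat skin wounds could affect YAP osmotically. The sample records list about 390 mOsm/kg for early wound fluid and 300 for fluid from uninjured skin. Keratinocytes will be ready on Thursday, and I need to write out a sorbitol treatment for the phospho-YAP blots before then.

Mild and strong hyperosmolarity can move YAP phosphorylation in opposite directions. The usual 0.2 M sorbitol or more drives it up, while 0.1 M for 20 minutes brings it down and induces target genes, using OXSR1 but seemingly not NLK. That makes standard doses wrong for mouse colon after dextran sulfate sodium, which matches about 0.1 M. My difference is similar, 390 minus 300, so I'll use 90 mM for 20 minutes. Labs disagree about this response and keratinocytes may differ, so I'll check a series from 0 to 0.4 M, including CTGF expression.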